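Absorbance is used to track how quickly Prussian Blue nanoparticles break down. On moving from water into neutral buffer, however, they lose about a fifth of their peak almost at once, and acid restores it. Measured against particles in water, this harmless shift is scored as destruction.

Acidification of culture medium is used to estimate maximum glycolysis in drug-treated cells. Yet cells without sugar still give a signal, probably from overestimated acidification or an unidentified acid source, and cell-free blanks miss it. Both assays respond to something extra that their usual reference lacks.

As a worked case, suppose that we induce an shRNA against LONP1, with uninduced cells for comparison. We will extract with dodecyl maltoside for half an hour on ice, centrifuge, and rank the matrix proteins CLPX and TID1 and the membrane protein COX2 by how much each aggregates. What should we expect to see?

All three are likely to gain pellet signal, but sedimentation, like fading or acidification, has more than one source. The extra contribution here is readily dispersed protein, perhaps in residual membrane or weak aggregates. Uninduced cells, like the water reference and the empty wells, need not contain it. COX2 could therefore rank too high. Subtraction offers no cure, because the two contributions must be distinguished within the depleted lysate.

Which proteins are affected is a matter of observation, and the evidence covers few of them: sonication largely releases COX2, while CLPX and TID1 stay insoluble. Before centrifuging, give half of every extract eight 5-second pulses on ice, avoiding foam. Spin both halves at 20,000 × g for 15 minutes, report both insoluble shares, and rank resistant aggregation by the excess over controls in the sonicated halves.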